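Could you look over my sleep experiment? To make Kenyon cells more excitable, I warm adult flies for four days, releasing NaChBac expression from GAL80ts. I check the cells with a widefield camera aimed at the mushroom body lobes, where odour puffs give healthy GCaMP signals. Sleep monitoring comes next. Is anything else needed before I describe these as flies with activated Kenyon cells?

Yes, count their spikes. The lobes contain axons, whose calcium responses can recover after days of NaChBac expression while firing stays almost absent.

On day four, patch about ten somata per group in vivo, including equally warmed controls without NaChBac. From −60 mV, inject one-second steps from −40 to +100 pA in 10 pA increments. Count fast, narrow spikes, leaving out slow plateaus. Write "activated" only if equal current yields more spikes.

If you cannot patch, use a microscope that resolves cell bodies and average their odour-evoked ΔF/F, silent cells included.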